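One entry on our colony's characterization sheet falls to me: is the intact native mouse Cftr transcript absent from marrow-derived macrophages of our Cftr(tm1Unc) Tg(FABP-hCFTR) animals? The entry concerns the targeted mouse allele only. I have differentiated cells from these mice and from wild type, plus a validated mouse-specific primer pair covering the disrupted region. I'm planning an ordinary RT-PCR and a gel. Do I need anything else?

I know these macrophages express the human rescue transgene, and that mouse-specific primers miss it. That would be a problem if I meant to call the cells CFTR-deficient, or to argue from a normal response that they don't need CFTR. I'd then want an assay covering both species, and donors without the transgene.

But this entry asks only about the native transcript. Ignoring human RNA is exactly what I need the primers to do. A pair recognizing both species would give a band in the knockout and leave me to work out where it came from.

So I'll extract RNA from both cultures, treat it with DNase and reverse-transcribe equal amounts. I'll run the mouse Cftr reaction beside a reference gene, including water and no-reverse-transcriptase controls. Wild type must give the expected Cftr band, both samples must give the reference band, and the negative controls must be clear.

If the knockout then lacks the Cftr product, I'll enter "intact mouse Cftr transcript not detected." The primers already in the freezer are the ones I'll use.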